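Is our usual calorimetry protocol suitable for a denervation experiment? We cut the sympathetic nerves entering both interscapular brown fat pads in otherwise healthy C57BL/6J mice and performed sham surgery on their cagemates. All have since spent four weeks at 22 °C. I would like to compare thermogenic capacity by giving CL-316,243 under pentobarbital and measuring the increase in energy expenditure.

Your cuts involve only the nerves entering the fat pads, so the autonomic supply to the heart, lungs and general circulation is intact. Pentobarbital becomes a concern with body-wide sympathetic loss, where it can exaggerate a deficit, probably because the animals cannot raise oxygen delivery while anesthetized. Your mice have no such impairment. Go ahead with the usual protocol and benefit from the lack of movement and handling noise.

Use the same anesthetic regimen in both groups and keep the chamber at about 33 °C. Record a stable baseline, inject CL at 1 mg/kg subcutaneously, and calculate the rise over a common window while anesthesia is stable. Compare groups with body mass as a covariate, including sex if you used both. CL acts directly on adipocyte β3 receptors, so it does not need the severed nerves.

At 22 °C, the shams have been recruiting their interscapular fat through those nerves, so a real tissue difference is plausible. Other depots also contribute to the whole-animal signal. Weigh the pads and measure UCP1 and respiratory chain proteins to help connect any difference to the operated tissue.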